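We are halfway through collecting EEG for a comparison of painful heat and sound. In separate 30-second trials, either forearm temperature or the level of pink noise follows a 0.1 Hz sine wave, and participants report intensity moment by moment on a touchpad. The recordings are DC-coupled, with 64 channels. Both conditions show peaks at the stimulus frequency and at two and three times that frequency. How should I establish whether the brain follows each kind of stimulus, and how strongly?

At such slow rates, a peak and its harmonics can have different sources. Continuous rating can add power at 0.2 and 0.3 Hz with little change at 0.1 Hz, so the customary sum could make your touchpad task look like a sensory response.

Base the comparison on 0.1 Hz, and add blocks with the same stimuli but no rating. Compare the blocks frequency by frequency, admitting only harmonics that persist without rating and estimating them from those blocks. Check the fundamental too, since the evidence that rating spares it is slim.

Keep any high-pass cutoff at or below 0.02 Hz. Rising noise can evoke short responses whose repetition produces spectral peaks, so apply the same transient removal to every condition. Next, Fourier transform each full trial and average log power, L, over trials at Cz and its neighbors, using an average reference. The score is L(0.1) − [L(0.067) + L(0.133)]/2.

For each stimulus, require group scores above zero and phase coherence above a random-phase null. Heat may well pass while sound fails. In that event, report no reliable slow auditory response, however striking its harmonics are.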